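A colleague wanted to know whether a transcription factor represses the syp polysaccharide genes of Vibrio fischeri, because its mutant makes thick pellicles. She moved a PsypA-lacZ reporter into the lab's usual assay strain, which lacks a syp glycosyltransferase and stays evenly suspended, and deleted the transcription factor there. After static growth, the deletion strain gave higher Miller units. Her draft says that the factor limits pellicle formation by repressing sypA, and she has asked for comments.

The draft makes a claim about cells that produce Syp polysaccharide, but neither assayed strain produces it. Sharing the glycosyltransferase deletion does not make it cancel out. Blocking synthesis can change how a regulator affects the locus's promoter, so that apparent repression nearly vanishes when the pathway is intact. The essential addition is the same comparison in matrix-producing cells.

1. Put the identical reporter in the wild type, the regulator mutant, the glycosyltransferase mutant and the double mutant. The first two decide the claim about pellicles.

2. Grow independent cultures of all four together, under the static conditions that produce pellicles. Shaking may hide an effect.

3. Harvest and homogenize whole cultures, and check that replicate aliquots agree, since clumps can distort the readings. Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). If clumps survive, lyse thoroughly and normalize all four strains to total protein in the assayed lysate.

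4. Give the regulator's effect in each background as a fold change and an absolute difference. Compare the fold changes using the interaction term of a two-way ANOVA on log activity.

5. If the backgrounds agree, the usual assay strain is a reasonable substitute under these conditions. If only that background shows the effect, rebuild the strains to exclude secondary mutations. Should the effect persist, call it background dependent and withdraw the claim about normal pellicles.

6. If the intact pair differs little, examine other matrix components, such as cellulose, with deletions and reporters. A pellicle can need Syp even though the regulator barely affects syp transcription.

The evidence for this problem is narrow, and feedback or stress from blocked synthesis is only a possible cause. Her interpretation may hold, and these four strains will let her find out.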